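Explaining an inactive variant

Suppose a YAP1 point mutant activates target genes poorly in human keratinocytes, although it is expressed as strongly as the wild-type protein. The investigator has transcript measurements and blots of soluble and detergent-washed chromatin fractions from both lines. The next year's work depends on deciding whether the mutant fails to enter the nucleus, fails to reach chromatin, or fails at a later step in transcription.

Test nuclear entry first by conventional fractionation, which generally reports YAP1 localization well, and confirm it by immunofluorescence. A largely soluble signal from cells with stained nuclei may be an extraction artifact.

Such disagreement, or any chromatin measurement involving harsh washes, calls for reversible crosslinking. Otherwise both proteins may wash away and appear equivalent, even with histones fully retained.

Expose rinsed, intact cultures to fresh 1 mM DSP, a cleavable protein crosslinker, in PBS for 30 minutes at room temperature. Quench with Tris, rinse, and lyse in reductant-free detergent buffer containing 6 M guanidine. Collect the pellet at 15,000 × g and wash it five times in PBS. Sonicate in LDS buffer with DTT, heat for 10 minutes at 70°C, and compare equal cell equivalents.

A nuclear mutant with reduced pellet signal suggests defective recruitment, whereas normal retention points toward a later step. Strengthen either interpretation by testing nuclease release before reduction. Findings are inconsistent across laboratories, so validate the assay locally with uncrosslinked controls, actin depletion and imaging.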